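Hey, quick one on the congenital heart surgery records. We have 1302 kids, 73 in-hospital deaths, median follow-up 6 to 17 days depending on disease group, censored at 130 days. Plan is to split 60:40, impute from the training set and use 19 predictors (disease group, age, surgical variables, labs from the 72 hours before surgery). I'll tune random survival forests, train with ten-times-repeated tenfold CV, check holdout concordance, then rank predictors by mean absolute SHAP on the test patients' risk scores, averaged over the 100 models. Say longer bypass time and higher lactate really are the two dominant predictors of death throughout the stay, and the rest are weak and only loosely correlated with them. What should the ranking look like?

Let's start with what SHAP needs. It was built for models that return one number per patient, and it divides that number among the predictors. A survival forest returns a curve, but we're explaining its risk score, usually cumulative hazard summed over time, so we have the single number we need. The forest has already handled censoring.

What could we lose by collapsing time? A predictor that matters only briefly, or reverses direction, could be underrated. To change our leaders, we'd need strong effects of that kind, and we've supposed that bypass time and lactate dominate throughout the stay. So that worry doesn't apply here.

SHAP also gets awkward with strongly correlated predictors, because credit can leak to proxies. Ours are only loosely correlated with the leading pair, so we'd expect a little leakage, well short of displacing them.

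Then we have roughly 44 training deaths and 29 test deaths. Forests can give noisy continuous variables undeserved credit, and our 100 models share most of their data, so averaging won't remove that. It can readily shuffle weak predictors, but is unlikely to bury two dominant ones.

We should therefore see bypass time and lactate in the top two places, in either order, followed by a clear drop to a tail of small, nonzero values whose order means little. Mean absolute SHAP shows only magnitude, so we'd look at the signed values to see longer bypass and higher lactate pushing predicted risk upward.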